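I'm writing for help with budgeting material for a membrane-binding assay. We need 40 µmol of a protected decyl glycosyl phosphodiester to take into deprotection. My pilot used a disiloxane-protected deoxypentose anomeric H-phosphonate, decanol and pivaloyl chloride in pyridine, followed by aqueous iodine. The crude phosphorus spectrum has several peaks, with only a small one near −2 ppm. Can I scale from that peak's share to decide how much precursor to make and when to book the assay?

Spectra like yours can arise when the sugar loses its phosphorus during the reaction. Pyridine attacks the activated anomeric centre, producing an N-glycosyl pyridinium salt that phosphorus NMR cannot see. Scaling from your peak could build that loss into the budget, and peak share is not isolated yield anyway.

Run a new pilot in 2,6-lutidine, a hindered and much poorer nucleophile. Mix 0.1 mmol of dried precursor with 0.5 mmol of decanol in 2 mL, wait ten minutes and slowly add 0.45 mmol of pivaloyl chloride. Sample for ³¹P NMR over about a day at room temperature, moving on promptly at completion to spare the disiloxane. Keep the oxidation free of pyridine too, using 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water at 0 °C for one hour. Quench with buffered thiosulfate, purify and weigh.

The precursor required equals the target divided by the fractional yield. At a provisional 40%, you need 100 µmol, so 200 µmol allows one repeat. That estimate rests on one sugar type, so book the assay after your pilot confirms it.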